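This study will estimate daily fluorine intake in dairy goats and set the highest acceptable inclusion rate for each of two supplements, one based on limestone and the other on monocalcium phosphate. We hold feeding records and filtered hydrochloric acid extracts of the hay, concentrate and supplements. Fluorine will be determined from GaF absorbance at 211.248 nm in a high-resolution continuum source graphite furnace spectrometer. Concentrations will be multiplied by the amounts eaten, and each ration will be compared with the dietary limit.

Vaporization should be held near 1300 °C and validated before any intake is calculated. We will profile standards and extracts over 1000–1600 °C, with excess gallium and modifiers, and adopt a setting slightly beyond the signal maximum.

A hotter program might seem more thorough for minerals, but it could bias the supplements in opposite directions. At 1600 °C, calcium can depress results by about 20%, probably by forming CaF, making limestone look safer than it is. Heat also strengthens phosphate's spectral overlap, which could unfairly restrict the other supplement. Because these magnitudes are provisional, we will test recovery with and without each supplement's calcium and phosphate load.

Extracts will be diluted toward 0.1 mg/L fluoride and read with and without a 0.1 mg/L addition at matching dilution. We will apply c = c_added × (A_sample − A_blank)/(A_spiked − A_sample) to the integrated absorbances. Additions cannot correct overlap, so remaining phosphate structure will trigger further dilution, as far as the blank permits. Both supplements will be checked by fluoride electrode after identical extraction before inclusion rates are set.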